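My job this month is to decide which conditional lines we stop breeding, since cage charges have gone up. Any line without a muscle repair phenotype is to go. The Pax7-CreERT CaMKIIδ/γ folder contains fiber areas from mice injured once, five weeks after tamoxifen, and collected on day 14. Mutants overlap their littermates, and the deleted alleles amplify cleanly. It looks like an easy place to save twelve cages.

I cannot retire this line on those numbers. CaMKII may linger in resting satellite cells for three months or longer after deletion, so these mutants could have healed using leftover protein. That evidence is thin, but nobody checked protein here, and a longer wait would guarantee nothing. I will injure mutants and controls to drive the divisions that dilute it, allow eight weeks of repair, and confirm its loss by western blot of myoblasts from a separate cohort. Then I will reinjure the same muscle. Fiber areas 14 days after that will decide the cages.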